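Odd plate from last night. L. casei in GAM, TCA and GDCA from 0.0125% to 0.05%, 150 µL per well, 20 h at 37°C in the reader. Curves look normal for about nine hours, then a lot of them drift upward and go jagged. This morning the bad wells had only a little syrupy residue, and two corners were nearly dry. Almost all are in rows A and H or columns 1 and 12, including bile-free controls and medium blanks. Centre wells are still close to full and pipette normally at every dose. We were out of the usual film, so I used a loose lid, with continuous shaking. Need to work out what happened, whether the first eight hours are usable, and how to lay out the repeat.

This is edge evaporation, caused by 20 hours of warm shaking under a loose lid. The outer wells dried fastest, leaving concentrated medium as the syrup, while the changing meniscus and drying solids distorted OD. Affected blanks and bile-free controls, alongside normal centre wells at every dose, rule out bile as the cause.

The first eight hours are probably usable for the inner wells, but treat the outer ones as provisional, because they were losing water before the curves showed it. Plot the raw edge and centre blanks, then overlay edge and centre replicates of the same condition. If the blanks are flat and the replicates agree, keep that window for preliminary lag and growth rate estimates. Otherwise, drop the whole perimeter and any low neighbours. Avoid subtracting drifting edge blanks from good wells, and be wary of dose comparisons if a dose or control sat only on the edge.

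For the repeat:

1. Fill the 36 outer wells with 200 to 250 µL of sterile water, and use only B2 to G11 for measurements, at 200 µL each.
2. Assuming three twofold doses per salt plus a bile-free control, you have seven conditions. Six wells each, ideally three independent cultures in duplicate, plus two matched blanks each, takes 56 wells. Use the last four for extra controls, and scatter conditions across the block.
3. Use your usual film if you can. Otherwise, tape the lid around its rim, checking that it clears the reader. Keep the closure consistent between runs, as it affects oxygen exposure.
4. Shake for only 10 to 20 seconds before each read, every 10 to 15 minutes. L. casei doesn't need aeration.
5. Prewarm the plate and, if possible, set the top heater 1 to 2°C warmer to prevent fogging.

If the inner wells still lose more than about 5 to 10% of their volume, switch to capped tubes until the film arrives.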